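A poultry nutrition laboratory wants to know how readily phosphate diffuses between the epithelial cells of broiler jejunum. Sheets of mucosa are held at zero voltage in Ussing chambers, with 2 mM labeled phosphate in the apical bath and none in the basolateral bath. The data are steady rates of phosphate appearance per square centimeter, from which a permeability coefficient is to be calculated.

Phosphate reaches the receiver by two parallel routes. At donor concentration C, diffusion contributes P·C, and an absorptive carrier adds a saturable term:

Jab = Vmax·C/(Km + C) + P·C.

Well above Km, the first term approaches Vmax, so Jab/C ≈ P + Vmax/C. Saturation therefore leaves an error of Vmax/C. Low expression does not make this negligible, because P may also be small.

One measurement cannot fix both unknowns. Move the phosphate and tracer to the basolateral side of matched tissue, leaving the apical bath phosphate-free. At zero voltage diffusion is unchanged, while the absorptive carrier contributes little:

Jba ≈ P·C.

Hence P ≈ Jba/C and Vmax ≈ Jab − Jba. The one-way estimate is too high by the factor Jab/Jba.

The routes contribute equally at C ≈ Vmax/P. Requiring Vmax/(Vmax + P·C) < 0.1 gives C > 9·Vmax/P for a mainly passive assay.

The limited evidence from mice cannot set this concentration for chickens, so verify symmetry there with a confidence interval on Jab/Jba. The derivation assumes negligible secretion and edge damage, either of which inflates P.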